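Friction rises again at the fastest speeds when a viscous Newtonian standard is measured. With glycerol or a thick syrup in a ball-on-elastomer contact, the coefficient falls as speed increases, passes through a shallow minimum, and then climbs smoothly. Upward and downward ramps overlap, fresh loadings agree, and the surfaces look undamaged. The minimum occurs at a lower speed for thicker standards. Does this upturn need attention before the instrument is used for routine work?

No, this is the normal Stribeck curve, and you can go ahead with routine work. Friction falls as entrained liquid separates the surfaces, then rises as viscous drag in the full film takes over. Thicker liquids build that film sooner, so their minimum comes at a lower speed. Your overlapping ramps, repeatable loadings and intact surfaces all support this.

The runs also make a useful baseline:

- Plot friction against viscosity times speed, and the standards should roughly collapse onto one curve around and above the minimum.
- Keep one standard as a periodic check, at the same load and temperature, and rerun it with each new batch of elastomer.
- Keep glycerol tightly capped and use a fresh portion each time, because absorbed water lowers its viscosity and shifts the minimum to higher speeds.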